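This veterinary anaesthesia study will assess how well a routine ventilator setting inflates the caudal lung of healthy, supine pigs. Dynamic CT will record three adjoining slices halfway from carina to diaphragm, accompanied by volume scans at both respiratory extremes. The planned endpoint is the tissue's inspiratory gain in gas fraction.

The raw gain will be treated as probably conservative, because inspiration brings denser lung into the plane. Towards the hila, density climbs about 3 HU/mm and gas fraction drops about 0.3 percentage points/mm.

Excluding large vessels and bronchi, we will regress dynamic inspiratory gas fraction on cranial position, multiply the slope by caudal displacement from deformable registration, and subtract that product from the gain. A slope of −0.3 over 4 mm adds 1.2 points.

Because gradients vary between laboratories and the correction is unvalidated, we will check it against tracked tissue in the volumes.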